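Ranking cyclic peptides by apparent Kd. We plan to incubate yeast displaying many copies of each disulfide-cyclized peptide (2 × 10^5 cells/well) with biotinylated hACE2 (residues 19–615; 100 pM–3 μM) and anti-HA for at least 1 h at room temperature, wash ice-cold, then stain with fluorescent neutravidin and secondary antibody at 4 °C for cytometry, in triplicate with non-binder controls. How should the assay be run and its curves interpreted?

Run the assay as planned and rank the peptides by one-site fits. Gate on HA-positive single cells, subtract the non-binder signal at each concentration, and fit median fluorescence to F = Fmax × [hACE2]/(Kd + [hACE2]). Keep washes and staining cold, brief and identically timed. Report the triplicate mean and spread, treat differences within that spread as ties, and give only a lower limit on Kd for curves that do not approach a plateau by 3 μM.

Displaying many peptide copies might suggest that avidity would distort the ranking, but that requires a target able to engage two peptides at once. Residues 19–615 lack the collectrin-like domain that drives ACE2 dimerization, so this construct is essentially monomeric. Tetravalent neutravidin is added only after free hACE2 has been washed away, when it can help retain bound protein but cannot shift the preceding equilibrium. Copy number therefore mainly sets the height of the plateau, while the midpoint reflects affinity. A lower apparent Kd can be read as tighter binding.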